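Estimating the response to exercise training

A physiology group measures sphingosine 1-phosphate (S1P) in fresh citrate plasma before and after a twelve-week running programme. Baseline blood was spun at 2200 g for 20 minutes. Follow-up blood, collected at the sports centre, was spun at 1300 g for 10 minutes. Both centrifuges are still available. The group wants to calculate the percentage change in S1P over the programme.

Put both visits on the same scale before calculating a response. It is tempting to argue that the gentler follow-up spin leaves more platelet S1P, making any observed fall conservative. However, S1P can fall and then rise as centrifugation intensifies. A moderate spin can remove most platelets, while twenty minutes at 2000 g or above can increase the reading slightly, perhaps by compressing red cells. Processing alone could therefore create an apparent decline.

Begin by repeating both preparations on fresh blood in the original centrifuges and counting platelets, as removal varies between sites without a known cause. Platelet-rich follow-up plasma would bias the change upward. Only when both counts show depletion should a small downward bias be expected.

Because laboratories have obtained conflicting results, measure the bias directly. Divide each donor's draw between the procedures and calculate F = exp(mean(ln(short spin/long spin))), treating citrate dilution consistently. Each runner's corrected percentage change is 100 × [follow-up/(F × baseline) − 1]. Carry the uncertainty in F into the confidence interval for the group's response.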